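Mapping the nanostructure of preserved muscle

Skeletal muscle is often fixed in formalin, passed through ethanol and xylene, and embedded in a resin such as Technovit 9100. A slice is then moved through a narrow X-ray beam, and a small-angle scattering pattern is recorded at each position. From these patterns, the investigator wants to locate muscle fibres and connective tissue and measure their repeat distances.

Choose the peaks to fit from the complete preparation protocol. After Technovit 9100, seek the myofibril (1,0) and (1,1) peaks at about 1.4 times their native q, and be prepared to find no collagen D-period peaks. Windows at native positions would miss the contracted muscle lattice and could fit noise as collagen.

Mechanical toughness does not predict which peaks survive. Neither does treatment with ethanol alone, which tends to remove muscle peaks while leaving collagen peaks. The collagen loss appears to occur during embedding itself, by an unknown mechanism.

1. Measure unprocessed tissue from the same source, because even this may lack muscle peaks. Measure another piece withdrawn just before embedding to locate any loss.
2. Divide the reference muscle positions by 0.7. Native peaks near 0.17 and 0.30 nm⁻¹ suggest starts of roughly 0.25 and 0.43 nm⁻¹.
3. Refine these starts on summed equatorial sectors. Fit each pixel with two Gaussians plus background, allowing generous position and width bounds because the peaks also broaden. Calculate spacings as d = 2π/q.
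4. Inspect summed meridional profiles at q = 2πn/D, where n is the order and D is about 64–67 nm. Fit or segment by collagen only if peaks appear. Their absence does not establish disease or a lack of collagen.
5. If they survive, fit the fifth and sixth orders, since the third can overlap muscle peaks. A raised sixth-to-fifth intensity ratio suggests dehydration.
6. Confirm that the muscle peak positions have a ratio near √3 and that the scattering is perpendicular to the fibres. Report the spacings as altered by processing.

These expectations rest on sparse evidence and may differ for other tissues or methacrylates. Run a pilot scan at your intended thickness, since thin sections may scatter too weakly. When the collagen period is the goal, prefer formalin alone, or paraffin after brief fixation.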